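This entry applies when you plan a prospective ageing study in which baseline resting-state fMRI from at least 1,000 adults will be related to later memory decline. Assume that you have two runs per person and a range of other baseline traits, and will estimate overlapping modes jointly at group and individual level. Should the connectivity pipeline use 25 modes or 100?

Fit both, and let held-out prediction choose. This rule and the settings below are practical conventions, not established optima.

1. Smooth to 5 mm FWHM and run both sizes in stochastic PROFUMO, because classic PROFUMO can prune a large fit to about 40 modes.
2. Tally the modes that are neither empty nor artefactual, for the group and for individuals, since the stochastic version can lose them too. Read subject-to-group map similarity below about 0.1 as noise and above 0.99 as a return to the prior. With few surviving extras, keep 25.
3. Match maps between fits, keeping the added modes and all their edges, because they better represent most of the subcomponents that coarse modes merge.
4. Compute Fisher-transformed partial correlations with a Tikhonov parameter of 0.01, which stabilises the matrix inversion.
5. Do not rank fits by between-person agreement. The larger can score far higher, but shrinkage toward the group prior could explain this, as could fewer spurious edges.
6. Cross-validate prediction of a baseline trait outside the memory analysis, so that selection does not use your outcome, and adopt the better predictor's dimensionality.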